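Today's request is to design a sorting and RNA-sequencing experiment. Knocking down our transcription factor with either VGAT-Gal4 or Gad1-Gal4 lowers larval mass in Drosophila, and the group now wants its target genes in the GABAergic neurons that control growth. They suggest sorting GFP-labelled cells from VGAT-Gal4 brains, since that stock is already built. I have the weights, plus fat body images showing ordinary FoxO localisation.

The target list will only explain growth if I sort the cells responsible, and the weights have not identified them. In larvae, the standard versions of these drivers mark different populations that are only partly GABA-positive. VGAT-Gal4 also marks the insulin-producing cells (IPCs), whereas Gad1-Gal4 does not. If those fourteen growth regulators cause the VGAT-Gal4 phenotype, their response could be lost among all the other sorted cells.

Ordinary FoxO does not reassure me, because IPCs may control size through something besides insulin-like peptides. Pan-neuronal Gal80 and tsh-Gal80 cannot distinguish them from other brain neurons either. Before booking the sorter, I need the following work.

1. I will image both drivers with a reporter, Ilp2 antibody and GABA antibody, covering the onset of the growth defect.
2. I will compare Ilp2-Gal4 knockdown with the existing crosses, keeping the sexes apart. A similar deficit points towards IPCs, with the caveat of weak nerve cord labelling.
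3. Most importantly, I will take IPCs out of the VGAT-Gal4 knockdown using Ilp2-LexA and LexAop-Gal80. Subtracted and unsubtracted animals each get matched controls.
4. I will check that IPCs lose GFP. Roughly one larva in five may be incompletely protected, which could suggest a second population that does not exist.
5. Should Ilp2-Gal4 and Gad1-Gal4 both have partial effects, I will test whether together they approach pan-neuronal knockdown, as additive sites would.

Complete rescue would make IPCs a sorting priority. Verified partial rescue would argue for collecting IPCs and the remaining cells separately. No rescue would direct me to the remainder. The Gad1-Gal4 cells deserve their own sample, named after the driver until a GABA-validated intersection shows which subset matters.

This reasoning draws on one gene and extends the subtraction to a new driver, so I will let our crosses decide what we sequence.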